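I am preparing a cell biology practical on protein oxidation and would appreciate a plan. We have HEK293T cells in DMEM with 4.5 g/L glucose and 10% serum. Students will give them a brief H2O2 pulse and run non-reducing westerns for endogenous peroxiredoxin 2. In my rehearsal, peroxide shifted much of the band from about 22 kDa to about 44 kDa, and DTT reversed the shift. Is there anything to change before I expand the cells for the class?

Expand them in the medium you already use. Culture glucose becomes a concern with targets such as p53, whose peroxide-induced complexes can stay invisible unless cells are grown and treated in low glucose. Peroxiredoxin 2, however, is a 2-Cys peroxiredoxin that reacts very rapidly with peroxide and readily forms disulfide-linked dimers in high glucose. Your reversible shift is the expected result.

Give each group an untreated dish and a dish treated at your rehearsal dose and time. Keep cell density and medium volume consistent, and dilute the peroxide freshly. Avoid raising the dose for a more dramatic result, because excess peroxide can hyperoxidize the catalytic cysteine and prevent dimer formation.

Block thiols before lysis with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, and keep an alkylating agent in the lysis buffer. Otherwise, the protein can dimerize during extraction and spoil the untreated control. Have students run both samples with and without DTT, then compare dimer signal divided by total signal in the non-reduced lanes.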